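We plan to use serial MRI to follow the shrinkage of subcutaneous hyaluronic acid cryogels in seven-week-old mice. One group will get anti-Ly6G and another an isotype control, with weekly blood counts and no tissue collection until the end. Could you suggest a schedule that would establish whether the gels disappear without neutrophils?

Schedule extra mice for harvest on day 1 and around the control half-life. Neither MRI nor blood reveals the neutrophils that remain in these implants after depletion, roughly a sixth of normal, so ordinary shrinkage cannot show they are unnecessary.

Count them within and beside the gels in both groups, staining Ly6G intracellularly to get around surface masking. If they persist, leave their contribution open. Add gp91phox-deficient mice, in which breakdown stalls, and irradiated, marrow-restored mice, in which it starts late. Interpret both as tests affecting neutrophils and macrophages together.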